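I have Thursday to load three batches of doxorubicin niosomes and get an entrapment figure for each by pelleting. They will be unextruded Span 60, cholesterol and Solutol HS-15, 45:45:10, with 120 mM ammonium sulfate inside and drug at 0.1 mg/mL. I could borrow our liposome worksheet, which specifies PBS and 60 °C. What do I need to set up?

These membranes are Span with a co-surfactant, so they take up less doxorubicin hot, probably because the gradient escapes. That worksheet would give me only about a fifth entrapped.

Staying at room temperature and replacing PBS with Tris should get me over half. The buffer roughly doubles the reading, though I can't credit it all to the cores. Much appears without a gradient and could be bound or precipitated drug.

I'll give each batch an hour on the bench in 0.1 M Tris, pH 9.0, beside no-gradient and drug-only tubes.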